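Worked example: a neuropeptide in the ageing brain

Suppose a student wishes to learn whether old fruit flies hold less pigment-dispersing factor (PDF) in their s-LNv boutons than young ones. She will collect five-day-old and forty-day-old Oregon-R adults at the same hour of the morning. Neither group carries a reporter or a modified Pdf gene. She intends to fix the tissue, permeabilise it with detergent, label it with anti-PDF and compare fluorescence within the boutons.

The right preparation depends on what is being measured. When the object is to count thin s-LNv filopodia, fixed and immunolabelled brains can mislead, since many of those protrusions may no longer be visible. That task calls for a membrane reporter in fresh tissue. This student, however, is measuring the fly's own peptide inside boutons. Nothing in her animals marks it fluorescently, and antibodies cannot reach it through intact membranes. Fixation and detergent are exactly what she needs.

She begins by collecting both ages at her chosen hour, since PDF at the terminals varies over the day. She fixes the heads in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature with gentle agitation, and dissects them afterwards. Two alternatives should be avoided: leaving heads motionless in fixative on ice, and fixing whole flies after de-waxing in ethanol. Either leaves about three quarters of the brains misshapen.

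Next she washes the brains in buffer with Triton X-100, blocks them and incubates them with anti-PDF. After further washes she adds a fluorescent secondary antibody, then washes out the excess. Young and old brains go through together, with shared antibody mixtures. A few brains processed without primary antibody reveal background, including any autofluorescence that differs with age.

All specimens go into one mounting medium, as changing it alters measured dimensions. She sets laser power and gain so that the brightest boutons remain below saturation, and leaves those settings unchanged. Working from coded stacks, she outlines boutons by a consistent rule, subtracts local background and calculates one mean per brain.

Those means answer her question about relative PDF staining, and no part of the comparison depends on seeing a filopodium. She should carry out the immunostaining as planned.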